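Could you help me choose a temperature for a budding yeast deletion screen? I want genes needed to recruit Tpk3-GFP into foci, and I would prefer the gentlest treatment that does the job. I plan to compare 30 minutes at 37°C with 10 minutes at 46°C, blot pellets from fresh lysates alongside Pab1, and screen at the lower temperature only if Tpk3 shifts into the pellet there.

Your pilot would reject 37°C prematurely. There, Tpk3 has foci in fixed cells but no native pellet enrichment, even though Pab1 pellets. It becomes enriched if you crosslink first. After treatment, put half of each heated and unheated culture in 1% formaldehyde for 1 hour in ice water. Add 0.1 M glycine, then lyse and compare pellet-to-supernatant ratios. Also image live cells at their treatment temperatures, because fixation could be creating the clusters. If 37°C induces live foci, screen there with crosslinking. Otherwise use 46°C with native pellets.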